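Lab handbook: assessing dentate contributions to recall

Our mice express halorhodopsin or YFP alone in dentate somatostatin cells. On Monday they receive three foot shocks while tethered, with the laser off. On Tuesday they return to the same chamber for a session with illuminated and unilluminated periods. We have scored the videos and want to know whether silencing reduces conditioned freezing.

Most people would compare the light's effect between groups, and that is right here.

1. Confirm when light was delivered. Silencing during shocks can make retrieval require renewed silencing, though findings are mixed and need checking in each preparation. Monday's shocks came without light, so reinstatement tests are unnecessary.
2. Subtract each mouse's light-off percent freezing from its light-on value, because baselines differ.
3. Compare these changes with those of YFP mice, which controls for illumination and elapsed time.
4. Report a larger drop as impaired recall or expression, because learning was unmanipulated.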